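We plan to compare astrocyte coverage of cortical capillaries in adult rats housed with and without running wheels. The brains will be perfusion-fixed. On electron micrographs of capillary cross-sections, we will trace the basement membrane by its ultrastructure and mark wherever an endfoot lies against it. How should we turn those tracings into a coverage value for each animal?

Coverage is contacted length divided by total length, so the denominator must include the whole wall. That requirement is threatened when collagen IV immunostaining supplies the outline: in perfusion-fixed adult rat cortex, GFAP-rich stretches very often carry little or no signal.

Here the membrane is recognized by its ultrastructure, so antibody staining cannot remove anything from the denominator. The ordinary calculation follows. For each capillary, measure the membrane perimeter P and the length E apposed by endfeet, then calculate 100 × E/P. Average within each rat and compare the housing groups as planned.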